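Measuring carbon monoxide in a mouse's organs is meant to show whether a drug that releases the gas has arrived. Yet an effective dose can produce no measurable rise. The assay also counts the body's large, variable natural supply, which probably conceals a small, brief addition.

Mapping a visual neuron with flickering bars is meant to explain its preferred direction of motion. Each bar excites many overlapping inputs, however, and their sum hides differences in shape that, in models, can create the preference. Both measurements lump the informative signal together with others.

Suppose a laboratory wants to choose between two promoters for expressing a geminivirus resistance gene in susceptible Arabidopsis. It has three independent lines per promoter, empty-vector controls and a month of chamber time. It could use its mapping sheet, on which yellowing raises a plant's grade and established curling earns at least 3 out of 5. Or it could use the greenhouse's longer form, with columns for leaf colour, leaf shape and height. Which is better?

The mapping grade lumps things too. Stubborn curling resembles the natural gas supply, and improved colour resembles the input lost in the sum. A lone resistance gene can keep plants nearly green, with a tenth of the viral DNA or less, while they curl much like controls. Good and poor promoters could thus both score about 3.

Unlike the two pools of gas, symptoms can be told apart by eye, so take the longer form. Score each column blind, around days 10, 14 and 28, and never total them. Add qPCR on young leaves. Prefer the promoter whose lines most consistently lower viral load and at least one symptom relative to empty-vector plants, without demanding full health.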